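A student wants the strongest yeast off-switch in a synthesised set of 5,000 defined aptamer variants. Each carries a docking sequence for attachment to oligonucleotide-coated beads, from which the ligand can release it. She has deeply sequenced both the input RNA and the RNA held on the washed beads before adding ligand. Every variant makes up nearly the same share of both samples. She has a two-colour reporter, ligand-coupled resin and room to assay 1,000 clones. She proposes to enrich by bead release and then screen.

**Question 1. When would her approach, Capture-SELEX, overlook a strong regulator, and does that apply here?**

It overlooks aptamers that tie up the docking sequence in their own fold, because they wash off before ligand arrives. Where that can happen and maximum regulation matters, it is worth running a separate column selection and searching its late pools for rare switches. Here, however, she has counted every member of the library before and after loading. A variant with a hidden docking sequence would be depleted on the beads, and none is. There is no excluded group for a column to rescue, so she should proceed with capture alone.

**Question 2. How should she carry out the selection?**

She should hybridise the RNA to the capture oligonucleotide, wash the beads, and elute for five minutes with roughly 100 µM ligand. She then reverse transcribes, amplifies and transcribes the eluted material for the next round, saving a sample each time. About seven rounds is usual, but so small a library may need fewer. She should stop once elution has clearly risen for two rounds, since a single sequence can soon take over. The final pool and one from about two rounds earlier go into the reporter's 5′ UTR.

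**Question 3. How does she identify and improve the winner?**

She presorts the yeast for expression without ligand and measures about 100 clones per pool in both conditions. For each clone, she divides reporter fluorescence by the constitutive colour, then divides the value without ligand by the value with it. She can keep picking while new responsive sequences appear and stop when the hits keep repeating. The highest scorers are retransformed and checked for dose response and specificity, whatever their read counts. Finally, she varies the length and stability of their closing stems, which can improve regulation without tighter binding.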